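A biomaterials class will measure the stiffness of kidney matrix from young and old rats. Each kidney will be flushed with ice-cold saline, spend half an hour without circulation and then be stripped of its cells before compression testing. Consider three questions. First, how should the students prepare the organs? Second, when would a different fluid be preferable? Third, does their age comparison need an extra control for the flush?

1. They should clear the blood thoroughly with cold saline, treating both ages alike.
2. When rat kidneys must recover from brief ischemia, cold saline flushing causes more lasting injury than clamping, possibly partly through vessel surgery. HTK preservation solution at 4 °C is then the default. Results differ between labs, so check it against identical surgery without flushing.
3. It does not. The cells will be removed, so their survival and functional recovery cannot affect scaffold stiffness. The students should go ahead with saline.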